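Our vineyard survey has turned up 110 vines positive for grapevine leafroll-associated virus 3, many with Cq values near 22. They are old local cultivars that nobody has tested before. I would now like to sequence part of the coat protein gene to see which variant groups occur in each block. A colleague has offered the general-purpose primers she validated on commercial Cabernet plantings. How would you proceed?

Her primers may fit your variants poorly, in which case even heavily infected vines could give nothing. Gather recent sequences for each variant group plausible in your region and align the groups separately. Design a closely matching pair per group around an informative stretch of about 200 bases, paying most attention to the 3′ ends. Mix those pairs in one RT-PCR instead of piling degeneracy into a single pair, then sequence. I cannot predict the gain in vines, so first try both approaches on strong positives and controls representing each group.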